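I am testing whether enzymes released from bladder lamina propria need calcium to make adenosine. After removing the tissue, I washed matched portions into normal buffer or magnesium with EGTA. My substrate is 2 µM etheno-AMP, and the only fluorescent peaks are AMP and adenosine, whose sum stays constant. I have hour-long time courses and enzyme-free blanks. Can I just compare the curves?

Yes, compare them directly. Trouble arises when starting from ATP, because calcium chelation with magnesium present can accelerate ADP formation while blocking its removal. That finding varies between labs, so check it with separate substrates if you ever move upstream. Your reaction starts at AMP and already isolates one step.

Plot 100 × adenosine / (AMP + adenosine), check the blanks, and compare matched curves. A slower rise means slower AMP hydrolysis. Confirm that any difference is due to calcium by adding it back, since EGTA also binds trace metals.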